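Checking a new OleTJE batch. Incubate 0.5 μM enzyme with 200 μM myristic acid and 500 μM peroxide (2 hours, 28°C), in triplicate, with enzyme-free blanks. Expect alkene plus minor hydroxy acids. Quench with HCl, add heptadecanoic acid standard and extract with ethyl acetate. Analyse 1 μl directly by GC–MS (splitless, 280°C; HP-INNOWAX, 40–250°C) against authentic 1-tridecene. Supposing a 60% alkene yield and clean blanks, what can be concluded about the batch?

A 60% yield corresponds to 120 μM 1-tridecene, or 240 turnovers per enzyme, averaging two per minute. Peroxide is in 2.5-fold excess over substrate, so productive turnover cannot exhaust it. OleTJE can work considerably faster than this, and the reaction may have stopped early through substrate depletion or peroxide damage. The endpoint therefore gives only a lower bound on rate.

One possible distortion is that underivatised 3-hydroxymyristate could lose water and carbon dioxide in the 280°C inlet, giving the same alkene. Enzyme-free blanks would miss this because they contain no hydroxy acid. However, the precursor supply is small. If hydroxy acids make up roughly 10–20% of products, they amount to about 15–30 μM, and only the 3-hydroxy isomer has a straightforward route to tridecene. Even complete conversion of that pool would leave a true yield of about 45–53%. Complete conversion during an inlet residence of under a minute is unlikely, with evaporation and simple dehydration competing. An illustrative 10% conversion would add only about one percentage point. Overturning the result would require hydroxylation to dominate and its product to fragment efficiently.

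Recovery could err in the other direction, because tridecene can escape or adsorb to plastic before heptadecanoic acid is added. With a boiling point near 235°C, capped vessels and no evaporation step, losses should be modest and would understate activity. An equal-volume extraction gives roughly 22 ng of alkene per injection, comfortably measurable against the authentic standard.

The batch is therefore an active fatty acid decarboxylase, giving about 60% tridecene as its main product and roughly 240 alkene-forming turnovers under these conditions. It passes as a functional batch. Specific activity would require early time points, and an exact alkene-to-hydroxy-acid ratio would require a derivatised aliquot, but neither is needed for this conclusion.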